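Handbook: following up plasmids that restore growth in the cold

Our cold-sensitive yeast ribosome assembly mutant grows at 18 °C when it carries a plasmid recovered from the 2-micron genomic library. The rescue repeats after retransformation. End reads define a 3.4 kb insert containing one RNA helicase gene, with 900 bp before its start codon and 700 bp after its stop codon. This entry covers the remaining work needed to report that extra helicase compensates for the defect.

The helicase's own stop codon sits 700 bp inside the insert. That matters because a fragment ending within a gene lets translation run into the vector, producing an altered protein that may suppress when the normal one cannot. Here, both ends of the protein are native, so ordinary validation is appropriate.

1. Subclone the gene, untagged and with its promoter and 3′ UTR, into the same vector. This separates its contribution from that of the remaining flanking DNA.
2. Sequence the subclone, because PCR can introduce coding changes.
3. Transform fresh mutant cells with the subclone, the library plasmid and empty vector. Pick several colonies of each so that a chance revertant cannot decide the result.
4. Spot tenfold dilutions side by side at 18 °C and 30 °C. Shared plates remove differences in medium, and the warmer plate checks loading.
5. If the subclone rescues about as well as the library plasmid, record the helicase as a dosage suppressor. There is no need to build truncated or extended variants, because neither plasmid encodes one.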